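A stock can be large because little leaves it, or small because much does, whatever the rate of supply.

Consider astrocytes, support cells in the young mouse brain. Closely paired sisters suggest a recent division, but pairs stay common when division has all but ended. They drift apart more slowly as the cortex matures, and some probably stall, so counting them exaggerates late proliferation.

Engineered wheat shows the reverse. Its leaves can be rich in the RNA for an introduced regulator while the protein is undetectable, probably through rapid breakdown, and useful lines look like failures. Both measurements leave out the rate of departure.

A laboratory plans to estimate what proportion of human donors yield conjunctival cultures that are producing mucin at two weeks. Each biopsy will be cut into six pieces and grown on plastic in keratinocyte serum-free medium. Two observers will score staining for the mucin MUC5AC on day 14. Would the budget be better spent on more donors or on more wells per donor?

Either choice would sharpen a single inventory that is being read as an activity. Where departure is slow, an inventory stays high long after supply ends. Stained goblet cells may resemble the stalled pairs, keeping mucin made much earlier. The bias would run opposite to that in wheat, inflating the success rate however many replicates were added.

In these cultures, staining and reduced secretion outlive detectable MUC5AC transcripts and nearly all the full-size protein. Spend first, therefore, on time points. Reserve part of each biopsy for fresh epithelial RNA and protein, since much of the decline comes in the first week. Divide the rest between harvests on days 7 and 14, excluding the explants. Track mRNA, protein of about 500 kDa and larger, and mucin in cells and medium. There are no validated cutoffs, so keep enough sister wells to set tolerable declines from their variation, and put the remaining money into donors sampled on all three days.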